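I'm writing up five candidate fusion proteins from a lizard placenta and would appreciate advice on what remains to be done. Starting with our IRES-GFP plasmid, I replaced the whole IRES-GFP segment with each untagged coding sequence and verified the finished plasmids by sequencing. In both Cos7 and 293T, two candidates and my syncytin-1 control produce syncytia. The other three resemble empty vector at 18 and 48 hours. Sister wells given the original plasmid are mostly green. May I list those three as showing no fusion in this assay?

Yes, provided you name the cell lines and times. With that parent vector, the thing to check is whether the reporter still follows the candidate on the same transcript. When it does, a feeble but real fusogen can score as negative in brightly fluorescent cells, and it needs retesting without the cassette. Your cloning removed that segment. The proteins are already expressed alone and without tags, so there is nothing to rebuild.

I would finish as follows.

1. Enter the three as having no detectable fusion in Cos7 or 293T through 48 hours.
2. Show nuclear and F-actin staining alongside both controls. Syncytin-1 establishes that these cells can fuse, and the sister wells show that the transfection procedure worked.
3. Describe the two active candidates by how often syncytia form and how large they grow.
4. If you want to explain the negatives, investigate protein production and delivery to the plasma membrane.

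Keep the conclusion tied to your conditions, since the three could behave differently in the placenta.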